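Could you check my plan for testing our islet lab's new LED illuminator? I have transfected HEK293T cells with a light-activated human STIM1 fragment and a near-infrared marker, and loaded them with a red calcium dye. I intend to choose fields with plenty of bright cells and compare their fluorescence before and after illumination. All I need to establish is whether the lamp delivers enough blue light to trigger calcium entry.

Choosing bright cells is the standard approach, and its weakness is that a STIM1 actuator relying on native Orai can respond less at high expression, as happens in a β-cell line. Your cells are HEK293T, though, where nearly all expressing cells respond and extra Orai1 brings no benefit. Go ahead with your bright fields. Record F0 before switching on the LED, then calculate (F − F0)/F0 at around 100 seconds. A clear rise that is absent from untransfected neighbors shows that the lamp is adequate.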